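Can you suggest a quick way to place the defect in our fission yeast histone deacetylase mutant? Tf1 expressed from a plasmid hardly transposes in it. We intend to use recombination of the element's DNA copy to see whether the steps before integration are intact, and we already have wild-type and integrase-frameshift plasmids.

Most people would print patches and accept a match to the frameshift. But patches miss twofold drops, and in your system the frameshift leaves about half of normal recombination, against two-thirds for stable, catalytically dead integrase.

Add such an active-site mutant, keeping one reporter throughout. Induce at least three independent isolates per strain for four days in liquid, then count recombinants per viable cell. Blot for integrase and the structural protein Gag, setting your mutant aside if either falls twofold or more. Otherwise, judge it against the active-site control whenever that reproducibly exceeds the frameshift.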